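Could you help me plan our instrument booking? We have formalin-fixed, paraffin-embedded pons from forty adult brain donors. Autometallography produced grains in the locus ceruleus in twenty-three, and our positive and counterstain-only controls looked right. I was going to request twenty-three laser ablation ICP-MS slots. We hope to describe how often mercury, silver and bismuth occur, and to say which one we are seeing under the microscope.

Please book forty slots. Your seventeen unstained donors may hold metal in forms that cannot seed grains but that ablation readily measures. I would leave room in the figures for nine or more to be positive, with silver the likeliest finding. The basis for that forecast is narrow, and the chemical explanation is inferred.

Cut adjacent 7 µm sections and use a 50 µm spot for silver-107, mercury-201, bismuth-209 and phosphorus, keeping to the side you scored. Have someone unaware of the staining judge the maps against blanks and surrounding tissue. Signal should follow the anatomy, and uncertain silver needs checking against silver-109 and processing blanks.

Present the numbers positive by both techniques, by each alone and by neither. Your stain's miss fraction among negatives is the ablation-only count divided by seventeen, with a binomial interval. Retain stained cases with empty maps, as their deposits may simply be too sparse.

Even double positives will not identify the grains. Reserve a section for potassium cyanide pretreatment and restaining, following local cyanide rules. Silver is supported if the grains go, and mercury or bismuth if they stay.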